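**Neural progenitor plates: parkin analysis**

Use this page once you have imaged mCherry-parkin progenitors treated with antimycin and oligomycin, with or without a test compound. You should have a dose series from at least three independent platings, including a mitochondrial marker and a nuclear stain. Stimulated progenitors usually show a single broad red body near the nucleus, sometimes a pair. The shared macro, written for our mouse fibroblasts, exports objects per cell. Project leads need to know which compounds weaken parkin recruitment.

These bodies form when parkin coats depolarized mitochondria that lie too close together to resolve. With less parkin, a body dims and contracts well before it disappears. The macro can therefore distinguish stimulated from resting cells while overlooking a partly effective compound.

1. Confirm this appearance in control wells and make sure the masks include entire bodies. Choosing from controls keeps treatment p-values from steering the analysis.
2. Adopt two primary measurements per cell, because both can change while object number stays fixed. These are summed punctum area, and mean punctum signal divided by mean signal in the rest of the cytoplasm.
3. Record how many cells lack puncta. They contribute zero area but no ratio, so the ratio alone would hide them.
4. Check control separation for each measure with (median₁ − median₂)/√(MAD₁² + MAD₂²), where MAD is 1.4826 times the median absolute deviation across wells. Also try a weaker stimulus and several times, since support for these readouts comes from few cell lines.
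5. Report area, ratio and counts at every dose. Lower area and ratio support weaker recruitment at that time, once you have excluded cell loss and changed mitochondrial clustering.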